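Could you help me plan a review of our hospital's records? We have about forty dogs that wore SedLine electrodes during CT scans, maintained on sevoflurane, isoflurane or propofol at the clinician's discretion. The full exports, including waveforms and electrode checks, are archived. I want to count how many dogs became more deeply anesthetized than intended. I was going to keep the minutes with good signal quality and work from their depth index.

Read the raw EEG beside the suppression ratio and muscle activity before discarding any minutes. SedLine sometimes calls heavy suppression artifact in still dogs, so your filter could remove the very cases you want. Count nearly flat stretches with quiet muscles and acceptable impedance as probable suppression, flagged or not. Low artifact clears nobody. At peak suppression, it may be above awake levels with sevoflurane but below them with isoflurane or propofol. That difference is unexplained and the evidence is sparse, so compare your counts with and without filtering for each drug.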